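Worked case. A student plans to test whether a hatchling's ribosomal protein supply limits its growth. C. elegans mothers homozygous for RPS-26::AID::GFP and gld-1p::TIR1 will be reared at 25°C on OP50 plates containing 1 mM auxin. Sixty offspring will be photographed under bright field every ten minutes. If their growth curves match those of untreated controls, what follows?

The design takes a strong treatment of the parent as proof of a deficit in the offspring. Yet induced degradation depends on the promoter supplying the machinery, and some promoters leave the next generation fully stocked. Matching curves then test nothing.

That is the case here. For unresolved reasons, gld-1p does not lower hatchling RPS-26 even at this dose, and bright-field images cannot reveal the failure. The student would wrongly decide that the supply doesn't limit growth.

The driver must be chosen before the concentration. Substitute sun-1p::TIR1, which is active in both germline and early embryo, and treat mothers with 250 µM auxin for 24 hours from L4. Add fluorescence imaging, and look for a fall of about 12% per unit body area at hatching. Fit the specific growth rate over roughly 2.5-6 hours after hatching, because this small deficit slows early growth, and both largely recover during L1.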